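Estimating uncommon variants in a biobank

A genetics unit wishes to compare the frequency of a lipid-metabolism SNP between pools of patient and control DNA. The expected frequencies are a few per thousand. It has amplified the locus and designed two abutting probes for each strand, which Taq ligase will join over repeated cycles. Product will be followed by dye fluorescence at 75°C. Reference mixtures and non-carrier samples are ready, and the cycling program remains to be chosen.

The setting that most deserves attention is the duration of the fluorescence hold. A generous hold looks harmless because unligated probes should have melted. However, false ligation appears to continue 5–10°C above their predicted Tms, and ten unnecessary seconds may cost a factor of three in sensitivity without altering efficiency. Select the shortest hold that reads reliably, and ligate for about 6 seconds at 54°C.

Probe design is similarly important. Each strand needs one probe with a Tm of 65–67°C and one of 69–70°C, with the product melting at least 10°C higher. Four long probes can be severalfold less sensitive.

Amplify templates to plateau, treat with exonuclease I and phosphatase, heat-inactivate, and dilute 100- to 400-fold. Assemble reactions cold.

These recommendations rest on limited evidence and require local validation. For each program, fit the standards to Ct = a + b × log10(frequency) and obtain the mean (m) and standard deviation (s) of about 25 non-carrier Cts. Detection and quantification limits equal 10^((m − k × s − a)/b) at k = 3 and 10 respectively. Adopt the program that minimises them.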